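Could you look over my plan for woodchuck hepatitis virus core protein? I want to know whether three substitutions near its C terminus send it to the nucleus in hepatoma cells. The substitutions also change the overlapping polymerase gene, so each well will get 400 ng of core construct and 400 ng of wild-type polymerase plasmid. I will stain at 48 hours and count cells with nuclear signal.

The equal plasmid masses stand out. Added polymerase tends to keep human hepatitis B core cytoplasmic, and it could similarly mask your nuclear mutants. Start with polymerase below one-fifth of the core plasmid mass, such as 100 ng with 700 ng, for every construct. That guide is unestablished for woodchuck core, so also try less polymerase and none, holding core constant with empty vector as filler. Wild type may itself be nuclear early or at low expression. Measure its baseline with matched dose, timing and antibody, and confirm comparable expression by Western blot.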